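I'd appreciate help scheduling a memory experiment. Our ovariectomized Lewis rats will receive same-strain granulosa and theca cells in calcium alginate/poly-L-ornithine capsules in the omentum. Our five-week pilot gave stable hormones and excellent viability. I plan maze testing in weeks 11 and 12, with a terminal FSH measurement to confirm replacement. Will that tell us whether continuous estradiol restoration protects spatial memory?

You first need to establish that estradiol is still restored during testing. It can drift down from day 40-60 even with low FSH, unchanged progesterone and living cells. Inhibin may help keep FSH down. A negative maze result could then reflect fading treatment.

1. Most importantly, measure estradiol weekly until day 90, together with progesterone, FSH and LH. Experience varies among labs without a known explanation, and uncoated calcium beads under the skin can keep working, so you need your own curve.

2. Consider a parallel strontium-gelled arm, after piloting the concentration for capsule integrity, survival and secretion. It may avert calcification and the drop, although the evidence is slim.

3. Add intact rats and ovariectomized controls with empty capsules for each crosslinker.

4. Before interpreting behavior, compare individual estradiol slopes after day 40 between arms. Relate maze scores to levels measured during testing.

5. Stain early and late capsules for mineral. Deposits and falling estradiol only with calcium point to the gel. If both arms fade or progesterone increases, examine oxygenation, cell loss and luteinization.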